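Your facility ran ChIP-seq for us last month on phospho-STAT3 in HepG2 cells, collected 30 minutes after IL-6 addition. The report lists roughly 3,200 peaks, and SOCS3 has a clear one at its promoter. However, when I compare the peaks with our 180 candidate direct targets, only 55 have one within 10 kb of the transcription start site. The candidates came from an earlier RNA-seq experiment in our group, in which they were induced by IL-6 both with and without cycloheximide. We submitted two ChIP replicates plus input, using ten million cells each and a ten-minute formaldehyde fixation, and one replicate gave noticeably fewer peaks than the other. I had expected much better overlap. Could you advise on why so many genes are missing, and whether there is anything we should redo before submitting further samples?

An overlap of 55 in 180 is within the normal range for this comparison, and the SOCS3 peak shows that the stimulation and ChIP worked. I wouldn't redo anything before reanalysing the data.

The likeliest explanation is the 10 kb window, since STAT3 often acts through more distant enhancers. Try 50 and 100 kb, ideally with public HepG2 H3K27ac data to identify active enhancers. Compare against uninduced genes of similar expression, because wider windows also increase chance overlap.

Next, the weaker replicate may be limiting the list, particularly if peaks had to appear in both. Compare the replicates' depth, duplication and fraction of reads in peaks, then repeat the overlap using the stronger one alone. Small enrichments just below the threshold at the missing genes would point to limited sensitivity.

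Finally, some candidates probably aren't STAT3 targets. Induction in cycloheximide suggests that new protein is unnecessary, but IL-6 also signals through STAT1 and ERK. The drug also stabilises transcripts and prevents SOCS3 feedback, so check that induction was scored against cycloheximide alone. If the RNA came from a single harvest at 2 h or later, that build-up might also have hidden an early inhibition of some indirect targets, which you could check by qPCR at 1 h with and without the drug. Genes that respond late may also have been poorly bound at 30 minutes.

If the weaker library is simply shallow, with low duplication, sequencing it further should be enough. If its enrichment is poor, replace it. Your cell number and timing are reasonable, so keep those, use phosphatase inhibitors throughout, and add an unstimulated control. Before submitting, save some chromatin for ChIP-qPCR at SOCS3, two weaker sites and a negative region, looking for at least tenfold enrichment at SOCS3.

Should both replicates prove weak, try a ChIP-validated total STAT3 antibody, or 2 mM DSG for 30 to 45 minutes before formaldehyde, with sonication reoptimised. Either change would need two new replicates. For important genes that still lack peaks, test whether STAT3 knockdown prevents their induction.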